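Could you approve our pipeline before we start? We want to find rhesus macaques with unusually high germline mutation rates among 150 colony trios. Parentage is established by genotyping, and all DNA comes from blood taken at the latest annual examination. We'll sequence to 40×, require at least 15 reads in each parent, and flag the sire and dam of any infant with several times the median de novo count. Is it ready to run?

A misassigned sire is the usual fear in a colony, but your genotyping has dealt with that.

I'm more concerned that one renewing tissue speaks for the whole animal. In such a tissue, a single cell's descendants can take over, and whatever that cell lost then seems never to have been there.

In humans, this happens when a blood clone carries a deletion. The parent still transmits the missing haplotype, and its variants are scored as new in the child. I can't tell you how often macaques do this, so treat it as a suspicion, but it would push counts upward and label normal breeders as hypermutators. Your depth rule won't protect you, since one surviving copy at 40× still supplies about 20 reads.

Add one stage before flagging anyone: establish whether an extreme count comes from a region where a parent's blood has lost heterozygosity. Map the infant's calls, and within any cluster compare each parent's heterozygous-to-homozygous ratio with the rest of the colony. Reduced depth would suggest deletion, but normal depth leaves copy-neutral loss possible. If you're unsure, test that parent's skin, which should be heterozygous for the variants if they were inherited. Mask any such region, and flag the parents only if an excess remains.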